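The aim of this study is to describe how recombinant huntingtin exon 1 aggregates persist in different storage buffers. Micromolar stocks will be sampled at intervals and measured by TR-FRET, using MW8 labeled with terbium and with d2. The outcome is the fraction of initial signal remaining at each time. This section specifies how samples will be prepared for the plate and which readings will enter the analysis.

Signal arises when donor and acceptor antibodies bind close together on an aggregate, and it is read with all the unbound label still present. This probably explains why detection requires roughly 40 nM monomer equivalents, whereas washed electrochemiluminescence with the same pair reaches tens of picomolar. A customary dilution to low nanomolar levels would likely make every time point indistinguishable from blank.

Samples will therefore be resuspended and diluted to a provisional starting concentration of 500 nM in the well. That concentration multiplied by the smallest fraction of interest must exceed the detection limit severalfold. Each well will receive 1 ng MW8-terbium and 10 ng MW8-d2 per 6 µl of final volume.

The expected window of about two log units is not firmly established across preparations. We will verify it by twofold titration from a few micromolar to about 20 nM, setting the limit where signal equals the blank mean plus three standard deviations. Only readings above that limit and within the proportional region will be converted to fractions. Lower readings will be reported as upper bounds.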